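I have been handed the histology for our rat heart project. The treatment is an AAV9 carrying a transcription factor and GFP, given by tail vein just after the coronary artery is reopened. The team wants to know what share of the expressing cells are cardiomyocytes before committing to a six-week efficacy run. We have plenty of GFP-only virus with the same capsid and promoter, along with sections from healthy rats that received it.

Normally I would count those sections and trust capsid and promoter to set the pattern. But a vector in the blood meets endothelium first, and both injury and cargo can alter those cells. With PHP.eB in mouse brain, a reporter can overstate the endothelial share by tens of times. That evidence is narrow, and I can only learn whether rat heart behaves similarly by measuring it.

So the group I cannot skip is infarcted rats given the real construct at our planned dose, route and time. Infarcted and healthy GFP-only groups will show what cargo and injury each contribute.

I will collect hearts on days 3 and 7 and at six weeks, since early expression may fade. I will stain for GFP and the factor alongside cardiomyocyte, endothelial, fibroblast and macrophage markers. Infarct, border and remote tissue need separate counts, with densities as well as percentages, because a smaller infarct changes what I sample. Before calling any population negative, I will test it for cargo RNA and vector genomes. The team gets its cardiomyocyte figure from the treated rats.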